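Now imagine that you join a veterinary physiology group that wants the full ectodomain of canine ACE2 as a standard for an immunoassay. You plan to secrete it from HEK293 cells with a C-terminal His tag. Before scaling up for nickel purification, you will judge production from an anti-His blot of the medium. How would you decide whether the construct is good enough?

Anti-His alone can mislead you. Human ACE2 ectodomain clips off its own tag in Sf9 cultures, and your system might behave similarly. Grow small cultures with and without 1 mM EDTA. Blot with anti-His and a catalytic-domain antibody that recognizes canine ACE2, beside a stably tagged control. If untreated medium holds little ACE2, troubleshoot expression. If both His-to-ACE2 ratios match the control, proceed without EDTA. If EDTA improves a low ratio, some enzyme is removing tags, so try the equivalent of human T371W, a pocket-blocking mutation, without EDTA. If both stay low, try that mutation or an N-terminal tag.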